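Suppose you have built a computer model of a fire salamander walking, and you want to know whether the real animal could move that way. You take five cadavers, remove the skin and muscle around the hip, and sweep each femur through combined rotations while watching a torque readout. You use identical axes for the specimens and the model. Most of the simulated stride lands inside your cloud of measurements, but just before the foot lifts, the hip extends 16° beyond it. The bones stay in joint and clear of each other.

Have you ruled out that walk? You have not. Removing muscle frees a joint, so your cloud feels like a generous outer limit. But it describes five individuals, handled gently, perhaps with normally mobile bones fixed together. Cadaver endpoints can differ by some 40°, and ordinary walking can pass the largest by about half that. The evidence for those sizes is slim and the cause unsettled, so check your own material.

Write down each animal's extension limit and the two accompanying rotations. Compare endpoints, since equally wide ranges can be shifted. See how densely you sampled there, and at what torque you stopped. Find the gap to the nearest measured pose using arccos((trace(AᵀB) − 1)/2), where A and B are the rotation matrices. Now remove each cadaver in turn and ask how far it exceeds the rest.

If your gap is comparable, report the walk as not excluded, and run the model with measured and widened limits. To learn whether salamanders actually use it, you need the most valuable comparison of all: X-ray video of living bones throughout the stride.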